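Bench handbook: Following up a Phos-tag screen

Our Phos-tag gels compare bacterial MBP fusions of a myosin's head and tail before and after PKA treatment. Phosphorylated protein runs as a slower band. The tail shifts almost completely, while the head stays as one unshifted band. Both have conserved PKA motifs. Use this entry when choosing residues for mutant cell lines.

1. Log the head as unresolved. Choosing only the tail could lose real sites, because a poorly folded bacterial fragment may resist a kinase that readily modifies part of it.
2. Subdivide before deciding anything. For each head cluster, make a fragment near 200 residues and a nested one near 120, cutting in loops and sparing the motifs' flanks. Evidence on how often this recovers a site is thin, so run the pair side by side.
3. Record solubility, since a sharp band does not demonstrate folding.
4. Include inactive-kinase, MBP-only and no-substrate lanes to identify unrelated bands. Calculate shifted intensity divided by total substrate intensity, and subtract the inactive-kinase value.
5. Keep a region if either length shifts reproducibly. Otherwise move the boundaries, and shelve it only after short, soluble pieces fail. Even that is provisional, as they may lack a docking site.
6. Mutate conserved sites from every region kept. The tail's near-complete shift does not measure biological importance.
7. Verify sites by alanine substitution and in native myosin, because trimming can expose buried residues.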